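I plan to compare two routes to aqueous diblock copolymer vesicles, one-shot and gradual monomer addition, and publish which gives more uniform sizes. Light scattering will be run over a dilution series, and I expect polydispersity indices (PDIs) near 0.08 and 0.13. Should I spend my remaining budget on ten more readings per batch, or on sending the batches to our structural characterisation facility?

Multiple scattering is the stock objection, but your dilution series will catch it. Notice instead that the first option repeats an indirect estimate. Repetition shrinks random error and leaves intact any bias that differs between samples, so it can make a false difference look convincing.

PDI carries that kind of bias, probably because aggregates count for too much and small particles for too little. Your 0.08 route could be making vesicles plus spheres, with about twice the radius spread of its rival. You would recommend the worse synthesis with excellent error bars.

Use the facility. Neither a value below 0.1 nor a gap this small establishes uniformity, and √PDI isn't a dependable width. Request transmission electron microscopy of every batch for mixed shapes, and small-angle X-ray scattering at roughly 1% w/w, reaching below q ≈ π/R (R is the mid-membrane radius). Have radius and thickness fitted with separate distributions, allowing for smearing, and compare the routes by radius standard deviation divided by mean.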